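A few stray cells can perch on a perfectly sealed sheet of cultured epithelium. Add a reporter from above and they may be the only ones to light up. In a flattened image they look like successful delivery to the sheet, and only a side view shows where they are.

A small positive fraction can thus belong entirely to neighbours that the picture fails to distinguish.

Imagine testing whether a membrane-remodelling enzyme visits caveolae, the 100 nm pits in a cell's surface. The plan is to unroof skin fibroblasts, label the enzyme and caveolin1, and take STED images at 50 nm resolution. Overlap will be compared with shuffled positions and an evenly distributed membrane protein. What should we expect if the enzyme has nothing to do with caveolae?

The overlap may still beat both controls. Caveolae take the place of the sheet, and the strays are the clathrin-coated structures that often nestle against them. An enzyme on a clathrin rim can appear to touch the caveola next door. Shuffling breaks up those pairs and an even coating ignores them, so an unrelated enzyme could be announced as a caveolar partner.

Since these neighbours lie alongside, the revealing view comes from another colour. Stain clathrin in the same sample and score each caveola, because overall overlap of about 20% suits both a selective partner and a bystander. Then examine caveolae more than 100–150 nm from clathrin, testing several distances, as this safeguard is unvalidated. A partner should still be there, while a clathrin-bound enzyme should fall towards background.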